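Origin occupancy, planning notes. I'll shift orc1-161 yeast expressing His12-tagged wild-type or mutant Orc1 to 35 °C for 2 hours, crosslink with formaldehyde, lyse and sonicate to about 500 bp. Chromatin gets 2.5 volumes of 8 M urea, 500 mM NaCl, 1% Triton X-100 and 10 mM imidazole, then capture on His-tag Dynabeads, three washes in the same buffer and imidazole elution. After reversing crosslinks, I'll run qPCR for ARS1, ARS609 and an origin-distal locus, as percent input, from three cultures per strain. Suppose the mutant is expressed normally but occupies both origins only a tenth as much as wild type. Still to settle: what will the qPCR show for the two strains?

The signal depends on the tag, the metal surface and the crosslinks all surviving capture. Dilution gives about 5.7 M urea, which unfolds proteins but leaves formaldehyde crosslinks and His-tag binding intact at ordinary handling temperatures. Formaldehyde may modify some histidines, but twelve provide redundancy, and any loss should be similar in both strains. The salt, Triton and 10 mM imidazole are compatible with the beads. The lysis buffer is unspecified and should omit EDTA and strong reducing agents, which can compromise the immobilized cobalt.

The beads could also recover chromatin independently of Orc1, through surface adsorption or native histidine-rich proteins. Urea, high salt, detergent and imidazole suppress much of this, and the remainder has little reason to favour origins, so the distal locus should estimate it. Background would need to approach the wild-type signal to conceal a tenfold defect, which is unlikely under these washes. It will, however, compress the ratio. As a rough illustration, a specific wild-type signal of 20 units over a background of 1 gives readings of 21 and 3, a sevenfold difference.

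The qPCR should therefore show clear wild-type enrichment at ARS1 and ARS609, much lower mutant recovery at both, and similarly low distal recovery in the two strains. After background subtraction, the mutant should give roughly a tenth of the wild-type signal. Raw percent input will show a somewhat smaller difference, and at a weakly recovered origin the mutant may be indistinguishable from background.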